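How far can you trust a relative's reputation? Some RNA editors remove methyl marks well away from their guide. A trimmed editor can work only with its guide covering the mark, possibly because it binds RNA weakly.

Copper powder, used to strip sulfur from extracts, degrades certain pesticides. Coarse, rinsed granules mostly preserve them in solvent, probably through having less surface. The mechanisms differ, but each forecast wrongly makes the newcomer resemble its relative.

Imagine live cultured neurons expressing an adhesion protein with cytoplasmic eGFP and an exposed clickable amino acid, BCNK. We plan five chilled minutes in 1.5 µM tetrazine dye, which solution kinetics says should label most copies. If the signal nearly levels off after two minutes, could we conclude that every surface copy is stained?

Here the relative is the reaction in buffer, where leveling off means completion. Reading neurons that way could make a stained minority look like the whole population.

On HEK293T cells, a burst of one or two minutes can yield to a much slower rise, with only about 20% labeled at five minutes. Results differ among laboratories, so for neurons this is a suspicion to test. Added time, warmth or dye offers diminishing returns, and dye can damage cells.

Calibrate the brightness per molecule of eGFP and of BCNK-reacted dye. Count both within one membrane outline, dividing the eGFP count by 0.8 for dark copies. Claim complete staining only if the two numbers agree.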